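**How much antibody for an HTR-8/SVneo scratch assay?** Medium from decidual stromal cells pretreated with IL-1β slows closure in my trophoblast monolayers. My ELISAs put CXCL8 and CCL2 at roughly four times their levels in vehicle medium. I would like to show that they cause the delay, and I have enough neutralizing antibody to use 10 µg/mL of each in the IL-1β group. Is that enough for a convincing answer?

**Best answer:** It could be too much. Trophoblasts seem to move best with some CXCL8 and CCL2, so stripping out everything may leave them slow even if your hypothesis is right.

Try to get back to vehicle levels. For your fourfold rise, 1 − control/treated suggests removing three quarters, although that unvalidated estimate cannot be translated into µg/mL.

Find the dose by scratching. Run zero and doublings from 0.125 to 2 µg/mL, shifting the range if needed, with each antibody alone and both together. Crucially, put every condition in vehicle medium too. Give both media IgG-matched isotype wells, and include serum as a positive control.

Divide the closure gained over isotype in IL-1β medium by the gap between the two media with isotype. You want the smallest dose that brings this ratio near 1 without slowing the vehicle wells. Repeat it and the doses on either side with new collections.

The underlying biology is not firmly established, so also check whether graded recombinant chemokines reproduce the delay in vehicle medium.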